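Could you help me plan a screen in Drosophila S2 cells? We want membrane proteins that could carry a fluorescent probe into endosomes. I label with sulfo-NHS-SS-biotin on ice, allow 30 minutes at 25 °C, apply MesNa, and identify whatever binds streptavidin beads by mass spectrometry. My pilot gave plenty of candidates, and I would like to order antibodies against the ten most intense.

That ranking could have you buying antibodies against proteins that barely enter. Stripping can leave some biotin outside, and a small remainder on an abundant protein can outweigh real cargo.

First compare three labeled samples by flow cytometry after fixation, permeabilization and fluorescent streptavidin staining. Unstripped cells define the total. Cells kept cold and stripped give the residual fraction, r. Warmed, stripped cells give the internalized fraction, f, once you deduct that background. Contamination equals r(1 − f)/[f + r(1 − f)], and slowly entering proteins fare worse than this average.

If it could change your shortlist, cover the remaining biotin after stripping and quenching. Hold intact cells at 0–4 °C for 30 minutes in PBS with 1% BSA and 25–50 µg/mL free streptavidin. Wash five times so that none remains to bind cargo in the lysate. Carry never-warmed cells through the same workflow, and deduct their peak areas from each peptide before ranking.

Experience across labs is mixed, and fly cells may behave differently. Adjust the dose until cold controls resemble unlabeled cells without dimming the endosomes of warmed ones.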